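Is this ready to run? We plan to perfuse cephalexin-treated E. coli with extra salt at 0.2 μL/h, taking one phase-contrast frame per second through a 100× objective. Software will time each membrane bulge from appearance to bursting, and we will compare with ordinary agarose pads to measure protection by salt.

Best answer: Your timing assumes that a delicate connection holds in moving liquid. When such connections fail, measurements carry on, but describe something else. Microneedle patches under a liquid reservoir can lift out of skin, for instance, making a drug seem unable to cross.

Your connection is between bulge and cell. Growth drives bursting, and a bulge swept loose stops growing and lingers, so you risk overstating the salt's protection.

Make two changes first, because even gentle perfusion can lengthen lifetimes, probably partly by this route. Replace the pad baseline with a flow-only control, matching device, rate, drug and medium switch. Then score detachment separately whenever a gap opens or a bulge moves independently. Report the detached fraction, and lifetimes with and without those bulges.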